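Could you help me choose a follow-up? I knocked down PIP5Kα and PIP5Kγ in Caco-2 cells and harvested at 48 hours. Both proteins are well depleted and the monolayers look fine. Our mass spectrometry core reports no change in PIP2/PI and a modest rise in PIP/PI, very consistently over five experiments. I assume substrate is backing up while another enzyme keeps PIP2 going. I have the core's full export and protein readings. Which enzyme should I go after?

Hold off on choosing one, because a fall in PI could produce your whole pattern. Depleting both kinases can lower PI while cells remain viable. Nobody knows how widely this applies, so test it in Caco-2. Each ratio's fold change is the lipid's fold change per cell divided by PI's. A quarter less PI would thus conceal a quarter less PIP2 and lift PIP/PI by a third, just as consistently as a real effect.

1. From the export, calculate PI over its internal standard alone. Compare identically seeded control and knockdown wells within each experiment, using protein to help judge whether you simply harvested fewer cells. Keep your ratios if the confidence interval excludes any shift large enough to alter your interpretation.

2. If it does not, recalculate each lipid against its standard and protein. The standard alone handles recovery but cannot correct for input.

3. Find the coefficient of variation (CV) of those values in controls. Detecting a fractional change d with 80% power takes around 16 × (CV/d)² replicates per group. With a CV of 0.20, a 20% loss needs sixteen, well beyond your five. Don't count on a loading-control band or other phospholipids to rescue this. If you cannot resolve the change, call it undetermined, since a nonsignificant difference does not show maintenance.

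4. In that case, put your effort into acute inhibition. Apply a range of pan-PIP5K inhibitor doses for roughly half an hour and examine PI again, especially near the solubility limit. Cells may require micromolar concentrations even when purified enzyme responds to a thousandth as much. Repeat with a second inhibitor, bearing in mind that related compounds may share off-target effects.

5. Pursue compensation once you have shown that PIP2 abundance holds. Start by blotting the remaining isoforms, and include single knockdowns, because losing PIP5Kα can raise PIP5Kγ.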